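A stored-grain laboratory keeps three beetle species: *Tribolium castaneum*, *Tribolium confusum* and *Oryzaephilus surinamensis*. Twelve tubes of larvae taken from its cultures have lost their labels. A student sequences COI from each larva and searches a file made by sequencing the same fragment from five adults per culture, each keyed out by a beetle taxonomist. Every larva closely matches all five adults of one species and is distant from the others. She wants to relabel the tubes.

The rule for naming these larvae follows from how a match arises. Mitochondrial lineages accumulate substitutions after they separate, so members of one species usually differ less than members of distinct species. For an aligned fragment, distance is d = differing sites / compared sites. The smallest d identifies the closest reference.

Turning that reference into a species name requires its label to be right and the true species to be represented. Those conditions can fail in public databases, where even a complete mitogenome may give a perfect match under the wrong name. In that setting, one first checks that the amplified region clusters with independently identified specimens and that plausible alternatives have records.

Here, the file comes from expertly identified adults of every culture the larvae could have come from. Both conditions therefore hold, and each match is shared by five references. The closest match gives the species, with no further audit needed. The student should label each tube with its top hit's name and carry on.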